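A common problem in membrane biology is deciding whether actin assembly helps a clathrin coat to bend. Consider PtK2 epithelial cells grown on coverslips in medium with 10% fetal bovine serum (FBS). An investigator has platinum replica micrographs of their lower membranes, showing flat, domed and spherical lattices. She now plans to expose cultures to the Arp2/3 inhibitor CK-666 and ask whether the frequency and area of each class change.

Such images are made by breaking away the top of a cell and coating the remaining membrane with metal. They record whatever actin was present at that moment, including any that escaped the inhibitor. In 2–10% serum a large amount escapes, so treatment in complete medium understates the role of Arp2/3. At 0.1%, only occasional small networks are left. This distinction is qualitative and should be verified in each experiment.

Begin by holding attached cultures in DMEM with 0.1% FBS for approximately 18 hours. Replace this with L-15 containing 0.1% FBS and 200 µM CK-666 (4 µL of 100 mM stock per 2 mL) for 4 hours at 37°C in air. Carry a 0.2% DMSO group through identical media, and leave another in 10% FBS. The starved group is the correct baseline, since low serum modestly increases flat lattice size and frequency.

Move coverslips rapidly to ice-cold 100 mM PIPES-KOH, pH 6.9, supplemented with 1 mM MgCl₂, 1 mM EGTA and 2 µM phalloidin. One second of sonication is followed directly by fixation in 2% glutaraldehyde. Avoid warm rinses in growth medium, which restore branching within 30 seconds.

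Analysis starts with the share of lattices touching branched actin in each condition, for which cell-edge changes are no substitute. Controls should retain networks and most treated lattices should lack them, though unbranched filaments persist. Widespread residual branching makes a negative finding uninterpretable.

Next, count and measure the three classes. Inhibition should yield more numerous, larger flat lattices and fewer curved ones. Verify the enlargement by fluorescence in intact cells. Test reversal in warm L-15 with 10% FBS, unroofing every 30 seconds, and switch vehicle cultures too because serum also returns.

The treatment can produce rods, probably of actin and cofilin, that may reflect stress. For cultures that detach, omit starvation overnight and try 100 µM for 4 hours in 0.1% FBS. Where serum must stay, describe inhibition as partial. This guidance is established only for CK-666 and substrate-attached membranes.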